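A parasitologist who sees an unbroken cell layer a week after adding Toxoplasma and a drug will naturally suppose that the parasites died. But mutants with poor mitochondrial DNA repair can be alive under atovaquone, taking nearly twice as long to eat out visible patches.

Behavioural researchers face something similar. Some rats taking nicotine fail an early test of preferring the drug lever, then pass when more presses are demanded, perhaps because accuracy has begun to matter. Removing them early inflates differences between strains.

In each case, a cutoff fitted to prompt individuals turns a difference in pace into an apparent difference in ability. Consider an example from the slice laboratory.

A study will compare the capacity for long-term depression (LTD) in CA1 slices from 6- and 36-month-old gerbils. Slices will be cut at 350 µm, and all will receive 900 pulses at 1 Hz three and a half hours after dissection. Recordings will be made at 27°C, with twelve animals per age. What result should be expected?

The old gerbils' slices are the possible latecomers, and the moment of the train is the cutoff. We should suspect that they will show less LTD, by a margin that overstates any lasting loss. The resemblance is one of logic only, and cannot tell us how long to wait. Nor can we just keep watching, as with parasites: each later time needs a previously untested slice.

The numbers must come from rats, in which 1 Hz LTD appears gradually after slicing and takes longer in old animals. Time-matched groups differ about twofold or more at 3–5 hours, but little at 5–7.

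For gerbils, plot LTD against time since dissection for each age, extending beyond seven hours. Plan to start trains at 5–7 hours, provided that both curves are flat by then. Report the 3–5 hour results separately, since nobody knows which window better represents the living brain.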